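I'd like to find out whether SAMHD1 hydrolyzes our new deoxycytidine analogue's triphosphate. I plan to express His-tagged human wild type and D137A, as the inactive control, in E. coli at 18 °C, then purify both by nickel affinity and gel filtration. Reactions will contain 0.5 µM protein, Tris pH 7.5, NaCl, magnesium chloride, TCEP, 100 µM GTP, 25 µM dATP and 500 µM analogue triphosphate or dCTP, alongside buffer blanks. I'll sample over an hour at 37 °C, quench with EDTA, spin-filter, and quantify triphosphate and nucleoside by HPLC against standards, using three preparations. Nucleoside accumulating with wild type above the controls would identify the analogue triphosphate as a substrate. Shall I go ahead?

Nucleoside could appear without SAMHD1 making it, so I'll start with the other routes. Spontaneous breakdown and nucleoside already in the analogue stock would show in the buffer blanks. A contaminating E. coli phosphatase is more plausible, but D137A goes through the same purification and should carry similar contaminants. That match could fail if the proteins eluted in very different gel filtration fractions. Without added nucleotides, though, both should be mostly monomer or dimer. Stepwise dephosphorylation would also tend to leave diphosphate and monophosphate peaks, whereas SAMHD1 releases the nucleoside directly.

D137A disrupts the guanine-specific allosteric site rather than the catalytic centre, so could the analogue rescue it? That seems unlikely for a cytosine nucleotide, and residual activity would shrink the difference from wild type rather than create one. The dCTP reactions will also show how inactive the mutant is.

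Then I consider activation. GTP fills the first allosteric site and dATP the second, so the analogue needn't activate the enzyme itself. The dATP will be consumed and can compete at the active site, but the analogue starts in twentyfold excess and assembled tetramers tend to outlast their free activator. Any late loss of activity might obscure a very slow substrate, but it wouldn't produce a false positive.

On the measurement side, deoxyadenosine from dATP would appear specifically with wild type and could mislead if it coeluted with the analogue nucleoside. However, the dCTP reactions contain the same dATP and would expose a peak at that position. Standards account for the analogue's own absorbance, EDTA stops the metal-dependent reaction, and filter losses should be similar for the same compound in wild-type and mutant samples.

I would go ahead as planned. I'm fairly confident that nucleoside accumulating over time above both controls would identify the analogue triphosphate as a substrate under these conditions.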